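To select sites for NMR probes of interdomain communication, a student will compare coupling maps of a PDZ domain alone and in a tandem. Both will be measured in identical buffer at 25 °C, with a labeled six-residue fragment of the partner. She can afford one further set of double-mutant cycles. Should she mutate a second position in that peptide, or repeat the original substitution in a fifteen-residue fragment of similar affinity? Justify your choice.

Mismatched solution conditions could create false differences, but buffer and temperature are shared here. The untested assumption is that a small piece of a partner speaks for the rest. Since coupling characterizes a particular molecular assembly, probing that assembly again says little about whether the finding extends beyond it.

A second position could thus confirm couplings peculiar to the short, labeled complex, and the student would place her probes around an inflated effect of the neighboring domain. Couplings that recur at two positions can still vanish on lengthening, despite similar affinity. The basis is unknown and the evidence limited, but only the longer fragment tests the possibility.

She should choose the fifteen-residue fragment, and measure both constructs at the candidate sites and a few sites with negligible coupling. For each length she should calculate tandem minus isolated coupling, with propagated errors. A lost difference would not prove the short-peptide result an artifact, and should be reported as specific to that complex. The probes should go where differences exceed roughly 0.2–0.3 kcal/mol with both ligands.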